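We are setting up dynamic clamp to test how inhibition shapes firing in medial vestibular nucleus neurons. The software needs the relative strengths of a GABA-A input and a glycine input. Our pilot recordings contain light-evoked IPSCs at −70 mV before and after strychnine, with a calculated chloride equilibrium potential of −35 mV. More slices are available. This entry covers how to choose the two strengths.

Do not set them from the pilot amplitudes. Even in a dialysed neuron, the two IPSCs can reverse 10–15 mV apart and as much as about 30 mV below calculated ECl. A substantial GABA input could pass almost no current at −70 mV, and every simulated input would inherit that underestimate. Measure both current-voltage relations in each cell.

1. Patch with caesium and QX-314 to reduce intrinsic currents.
2. Apply 800 ms steps from −105 to +15 mV in 10 mV increments, randomized to spread out drift. Flash at 600 ms, once currents have largely settled. Collect four repeats, allowing 10 seconds between trials for recovery.
3. Repeat in strychnine to isolate GABA, then add gabazine to confirm that nothing remains.
4. Fit a cubic to the surrounding baseline, omitting the roughly 100 ms response, and subtract it to remove leftover voltage-gated current.
5. Average over a fixed window, such as 4–20 ms after flash onset. Log the window and flash duration, because longer flashes favour GABA.
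6. Calculate V = command − junction potential − total current × uncompensated series resistance, because voltage errors change when current is blocked.
7. Fit splines, which allow for rectification. Subtract strychnine from control at matched corrected voltages to obtain glycine.
8. Read each reversal from its zero crossing and each conductance from its slope at −60 mV. The slope remains informative even where current vanishes.
9. Calculate g_GABA/(g_GABA + g_gly) per cell to set the relative strengths over that window, and note each component's reversal alongside it.

Somatic slopes can still undercount distant synapses, and reversals in dialysed cells need not match those in intact ones. Evidence for separate reversals is limited and varies between labs, so inspect your own crossings. If they agree, current ratios will serve.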